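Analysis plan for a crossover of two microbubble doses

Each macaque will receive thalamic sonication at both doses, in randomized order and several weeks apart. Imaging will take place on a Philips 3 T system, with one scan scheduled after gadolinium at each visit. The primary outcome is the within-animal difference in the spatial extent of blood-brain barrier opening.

Injected gadolinium brightens blood as well as leaky tissue. We will therefore delineate openings on T1-weighted VISTA, the Philips counterpart of T1-SPACE, starting from TR 700 ms and TE approximately 6.4 ms. This 3D variable-flip-angle turbo spin echo suppresses signal from flow. MPRAGE-type imaging can obscure slight enhancement, while plain spoiled gradient echo, despite its more uniform background, retains vascular signal that can enlarge masks. Because the benefit is inconsistent among laboratories, pilot visits will compare contrast-to-noise against gradient echo, in alternating order, before we finalize the protocol.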